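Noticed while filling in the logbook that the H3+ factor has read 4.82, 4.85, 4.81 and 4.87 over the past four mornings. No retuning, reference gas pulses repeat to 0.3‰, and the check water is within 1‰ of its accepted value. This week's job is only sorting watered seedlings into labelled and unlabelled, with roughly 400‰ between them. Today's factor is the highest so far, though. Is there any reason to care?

No, carry on with the seedlings. Those four values span only about 1% and go both up and down, which is ordinary daily scatter. One of them has to be the highest.

At typical signal sizes, a change of 0.06 in the factor shifts results by around 1‰ or less when sample and reference peaks are reasonably matched. Your groups are 400‰ apart, and the reference pulses and check water both show that the instrument is behaving.

Log 4.87, use it for today's run and leave the tuning alone. I would only look again if the factor climbed steadily or jumped by several tenths, or if the check water left its usual limits.

When sorting, remember that an unlabelled sample can read slightly high straight after a labelled one because of carryover, so repeat any that land between the groups.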